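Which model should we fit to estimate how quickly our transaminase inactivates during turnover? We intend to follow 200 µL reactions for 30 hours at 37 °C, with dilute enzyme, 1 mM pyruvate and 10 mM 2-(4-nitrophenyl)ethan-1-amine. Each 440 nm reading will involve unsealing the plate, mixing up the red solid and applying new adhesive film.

Any model will assume that your signal is a running total of product. An insoluble signal easily breaks that assumption, because suspensions scatter light and deposits disappear with the surfaces they stick to.

Your red suspension will distort the curve unpredictably, and product removed on old film will depress its later points. A fit could report those losses as enzyme decay.

Change the measurement first. Seal once with optically clear adhesive PCR film, record a baseline, and shake upside down at 600 rpm, so that the precipitate accumulates on the adhesive as a transparent, quantifiable layer. Calibrate against 0.1–1.0 mM pyruvate reacted to completion likewise. You can then try first-order inactivation, allowing for substrate depletion, provided that every point comes from turning the plate upright, reading through that same film and inverting it again.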